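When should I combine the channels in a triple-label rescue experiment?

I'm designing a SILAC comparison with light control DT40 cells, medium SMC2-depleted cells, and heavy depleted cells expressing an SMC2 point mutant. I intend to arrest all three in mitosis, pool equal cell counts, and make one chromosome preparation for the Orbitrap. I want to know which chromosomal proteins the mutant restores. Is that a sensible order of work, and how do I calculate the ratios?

Best answer: Let the unnormalized core histones settle the order. Run a sample pooled as you propose, switch off software normalization, and examine H2A, H2B, H3 and H4 in both medium/light and heavy/light.

When SMC2-depleted DT40 cells are pooled with controls before isolation, their chromosomes appear to be missing nearly half their core histones. Real loss is unlikely, since the recovered chromosomes keep their histone content per DNA and their nucleosome spacing. They might be fragile and get lost even in a shared tube, or each counted cell might supply fewer mitotic chromosomes. Neither explanation is established. Simply rescaling to H4 does not give interpretable results, for reasons that remain unknown.

The evidence is limited and doesn't tell us how your mutant will behave, so check both comparisons. If the histones move as a group in either, do the following.

1. Pick a depletion time that leaves at least 80% of cells mitotic, to keep nuclei out. Accept partial depletion if necessary.
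2. Isolate chromosomes from each label separately under identical conditions. Pooling three preparations per label works.
3. Assay each pool with PicoGreen and combine equal amounts of DNA. This is the essential change. Process everything together afterward.
4. Verify that the histones are comparable across channels. If they aren't, recheck the DNA assay and consider a real change before adopting H4 as a reference. Similar micrococcal nuclease ladders argue against histone loss, though they report spacing and not amount.
5. Divide each protein's medium/light ratio by H4's medium/light ratio, and do likewise for heavy/light.

In the depleted channel, expect most condensin subunits to drop by over three quarters, with KIF4A and some kinetochore proteins also down and topoisomerase II steady. Separate isolations have separate handling errors, so believe a slight rescue only if it recurs in independent pools.

Keep your single preparation if all three channels balance. If either comparison shifts, isolate all three apart and match their DNA.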